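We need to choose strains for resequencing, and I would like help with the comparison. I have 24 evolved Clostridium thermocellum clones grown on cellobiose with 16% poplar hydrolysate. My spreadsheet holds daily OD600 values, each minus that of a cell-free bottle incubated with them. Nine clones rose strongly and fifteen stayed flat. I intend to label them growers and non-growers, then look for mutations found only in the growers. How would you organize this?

Each change in your spreadsheet is turbidity gained minus any background color lost. Tolerant and wild-type C. thermocellum can both decolorize poplar hydrolysate, sometimes enough to read below a co-incubated cell-free bottle. Your nine strong risers grew, but the fifteen may include modest growers. If one carries a useful mutation, your filter would discard that mutation.

Settle the labels before comparing genomes.

1. Regrow all clones in replicate, with hydrolysate-free inoculum checks and uninoculated bottles.
2. From time zero onward, measure every sample against water before centrifugation, then promptly measure its supernatant at matching dilution and path length.
3. Take the difference as cell OD, using the uninoculated bottles to spot precipitates. Never share one correction among clones, because they may remove different amounts of color.
4. Assign growth where cell OD increases beyond replicate noise. Check the remainder by washed-pellet protein, since neither the bias's size nor the correction's accuracy is established for your medium.

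Then compare mutations against corrected growth over a stated period, leaving unresolved clones out of the non-grower group.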